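Plasmid lipofection can kill more than half the cells in a sensitive human cancer line within two days, and much of that death is caspase-dependent apoptosis. Inspecting only attached cells can hide the loss. The pan-caspase inhibitor Q-VD-OPh prevents most of this apoptosis and can roughly triple the fraction of cells expressing the plasmid, as counted by microscopy. When lipofection kills your cancer line and you need living, expressing cells, add Q-VD-OPh before the complexes.

Prepare a stock, for example 50 mM in DMSO. Add it to the growth medium at 100 µM, 20 minutes before transfection. Stock volume equals final concentration times well volume divided by stock concentration, so 500 µL needs 1 µL, giving 0.2% DMSO. Z-VAD-FMK at 100 µM also helps.

Add the complexes and keep the inhibitor present, including in any replacement medium, until readout or for 48 hours. For longer experiments, you can then wash twice and return to ordinary medium. The benefit of Q-VD-OPh persists through at least four days after transfection.

Include matched DMSO and untransfected controls, and pool floating and attached cells before measuring dye exclusion and fluorescence. Yield equals total cells times the viable fraction times the positive fraction among viable cells. Do not read a higher expressing fraction as proof of better delivery. Transfected cells may simply survive, although better uptake and protection of the plasmid from caspase-activated nucleases are also possible reasons.

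The benefit holds in HeLa and AsPC-1 cells. The rough sizes above apply to the former, with 50,000 cells seeded per well of a 24-well plate, 1 µg pmaxGFP and 1 µL Lipofectamine 2000. Gains may be smaller with a gentler protocol. Check before relying on normal long-term growth in rescued cells.

If you use primary cells, another kind of reagent or RNA, first compare yield at 48 hours in triplicate wells given 100 µM Q-VD-OPh or matched DMSO. Adopt the inhibitor if yield rises, and otherwise try less nucleic acid or lipid first.

Ordinary lipofection remains right when few cells die, counting the floating ones. Leave the inhibitor out when studying apoptosis or other caspase-dependent processes, and interpret signaling experiments cautiously, because rescued cells may still be stressed.

For routine expression in a cancer line that lipofection kills, add 100 µM Q-VD-OPh 20 minutes before the complexes and leave it in for 48 hours.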